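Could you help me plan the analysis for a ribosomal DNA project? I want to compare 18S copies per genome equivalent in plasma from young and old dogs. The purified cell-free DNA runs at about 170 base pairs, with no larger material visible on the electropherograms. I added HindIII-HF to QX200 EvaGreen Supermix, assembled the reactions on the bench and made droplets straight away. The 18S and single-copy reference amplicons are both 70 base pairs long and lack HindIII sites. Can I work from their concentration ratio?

Droplet counts arise from DNA molecules being distributed at random, so targets joined on one molecule travel together and register once. With long genomic DNA, ribosomal repeats therefore have to be cut apart. HindIII-HF may barely do that in EvaGreen supermix at room temperature, and such samples would call for a gel check and probably a 37 °C incubation.

Your fragments are only about 170 base pairs long, whereas neighbouring 18S copies lie many kilobases apart. They are already separated, whether or not the enzyme worked, so you can go ahead with the ordinary analysis.

1. Check accepted droplet numbers, blanks and the separation of positive and negative clusters.
2. Make sure that the 18S wells retain enough negative droplets for Poisson estimation.
3. Correct each concentration for its dilution, and divide 18S by the reference to obtain copies per haploid genome equivalent.
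4. Compare the age groups, treating each dog as one biological replicate.

Describe the result as the ratio in plasma DNA. There is no need to repeat the plate with a warming step.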